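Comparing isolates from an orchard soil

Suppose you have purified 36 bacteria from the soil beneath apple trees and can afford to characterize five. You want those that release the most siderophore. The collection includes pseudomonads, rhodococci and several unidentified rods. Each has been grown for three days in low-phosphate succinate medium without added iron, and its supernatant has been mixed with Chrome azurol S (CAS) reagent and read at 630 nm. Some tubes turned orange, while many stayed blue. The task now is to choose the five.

These readings cannot settle the choice, because siderophore output depends on the carbon source. A strong *Rhodococcus* producer can make almost nothing on succinate. Simply switching to glucose is no cure, since a productive *Pseudomonas* can be negative there. Grow every isolate on both before ranking or rejecting it.

1. Wash rich-medium precultures three times in saline.
2. Inoculate parallel cultures in M9-type medium without added iron, one with 20 mM glucose and one with succinate (30 mM supplies equal carbon). Where feasible, include a third substrate, such as 5 mM benzoate.
3. For several isolates, compare full phosphate, about 70 mM, with one-tenth strength, recording biomass and final pH. Low phosphate reduces interference with CAS, but can cost over half the yield. Keep full strength if it gives more.
4. Collect supernatants on days 3, 5 and 9, since production may begin late or peak and decline.
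5. Dilute full-phosphate supernatants and their medium blanks fivefold in water, or further to reach the linear range. Confirm that diluted medium reads like water with the reagent. If dilution hides weak producers, use low phosphate for them.
6. Prepare desferrioxamine B standards in equally diluted medium. Add CAS reagent to samples, blanks and standards, and read at 630 nm once the color is stable.
7. Calculate (blank − sample)/blank, convert with the standard curve, and multiply by the dilution factor.
8. Rank each isolate by its highest titer under any condition. The values are semiquantitative, so close ones are ties.
9. Test the collection on CAS agar too. An isolate that grows poorly in liquid, or forms a halo despite negative supernatants, needs another medium before rejection.

No recipe is established as best for all bacteria, which is why the comparison must be made on your own isolates.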